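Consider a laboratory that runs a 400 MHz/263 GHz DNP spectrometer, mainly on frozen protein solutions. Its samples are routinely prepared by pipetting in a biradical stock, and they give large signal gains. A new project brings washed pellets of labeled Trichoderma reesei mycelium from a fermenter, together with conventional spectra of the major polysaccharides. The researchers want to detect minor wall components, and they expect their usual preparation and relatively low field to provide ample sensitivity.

A lower field generally improves the performance of AMUPol, but it does nothing to bring the radical to its target. Dissolved proteins are surrounded by radical as soon as they are mixed. Fungal wall polymers are tightly packed and partly hydrophobic, which probably explains why mycelium can remain unenhanced even after prolonged stirring.

The remedy is mechanical. About 5 mg of moist mycelium is ground thoroughly for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). The hydrated paste is packed into a sapphire rotor and cooled to about 100 K. Gains of a few tens then become possible, and because averaging time falls with the square of the gain, they can reduce months to hours.

Success is judged from ε = I(on)/I(off) at the anomeric peaks, 99–105 ppm, in otherwise identical cross-polarization spectra. Poor wall enhancement with slow buildup or well-polarized solvent calls for further grinding. The guide values, about 30 with a 3–5 second buildup, apply at 600 MHz and have little support across species, so each laboratory should measure its own before committing instrument time.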